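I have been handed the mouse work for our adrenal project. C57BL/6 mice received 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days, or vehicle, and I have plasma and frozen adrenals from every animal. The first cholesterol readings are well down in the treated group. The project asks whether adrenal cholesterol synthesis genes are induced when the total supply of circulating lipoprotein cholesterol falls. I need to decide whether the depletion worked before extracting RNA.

The exposure here is the total supply of lipoprotein cholesterol, and that is exactly what our assay measures.

I would need more if we were testing oxidized LDL. A mouse given 4APP keeps oxidizing its remaining LDL, so half as much LDL with about twice the oxidation per unit can leave that exposure unchanged. I would then have to measure oxidized LDL per mL of plasma, and perhaps reduce oxidation too. Our question does not depend on the oxidized fraction, so the ordinary cholesterol check is right.

I will proceed as follows.

1. I will confirm that both groups were sampled at the same time of day, with the same feeding schedule and handling, since the adrenal responds to both the clock and stress.
2. I will finish measuring total cholesterol in duplicate, using equal plasma volumes and putting standards and both groups on each plate. The low samples must fall within the working range.
3. I will divide each treated value by the vehicle mean and accept depletion if the fall clearly exceeds assay error and the spread among controls.
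4. I will review body weights and health records, because 4APP can make animals unwell, which could also affect their adrenals.
5. I will extract RNA in batches containing both groups, then measure Hmgcr and Hmgcs1 against reference genes that are stable under treatment.
6. I will compare expression between groups, treating each mouse as one replicate, and plot it against that animal's plasma cholesterol.

If the remaining cholesterol readings agree with the first ones, I can report that the circulating supply fell and start the extractions. There is no reason to spend plasma on oxidation assays.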